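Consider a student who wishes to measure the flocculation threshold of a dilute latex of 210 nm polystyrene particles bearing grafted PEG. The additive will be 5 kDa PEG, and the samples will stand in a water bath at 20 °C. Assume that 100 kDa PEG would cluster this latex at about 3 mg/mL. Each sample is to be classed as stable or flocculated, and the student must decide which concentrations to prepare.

Spread the first doses from 15 to 150 mg/mL, for example at 15, 40, 80 and 150. Short PEG appears to flocculate such a latex only at much higher mass concentrations than 100 kDa PEG, perhaps 40–50 times higher, so a series near 3 mg/mL may contain only stable samples. Include a blank and a long-chain control, and judge each by microscopy as well as sediment. Where the long chains alone succeed, try extending toward 300 mg/mL first. Once clusters appear, locate the threshold with closer steps around the lowest effective dose.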